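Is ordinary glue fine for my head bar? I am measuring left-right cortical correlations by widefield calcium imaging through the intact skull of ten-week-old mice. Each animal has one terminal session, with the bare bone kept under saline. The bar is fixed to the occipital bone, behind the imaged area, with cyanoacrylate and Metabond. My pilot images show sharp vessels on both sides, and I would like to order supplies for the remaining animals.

Yes, keep your usual supplies. Those adhesives cause trouble when you image through them, because they set by themselves and can lock in bubbles and drying marks. For a chronic window, that favors NOA61 optical adhesive on untreated bone under a coverslip, since you can remove flaws before UV curing. Its advantage varies between labs, so test it if you ever need one. Your light passes only through saline and bone, and a bubble under the bar cannot hide any cortex. Glue the bar to dry bone, let it set, add saline, and record.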